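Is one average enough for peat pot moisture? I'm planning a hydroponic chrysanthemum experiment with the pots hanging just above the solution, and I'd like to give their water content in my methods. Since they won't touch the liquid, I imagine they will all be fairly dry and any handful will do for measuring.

One average can hide a wide range. Such pots can be below 30% water by volume right after transplanting, yet top 70% where roots cling together across the gap, probably acting as wicks.

Peek underneath with the pots still in position, because taking them out can make roots clump. Distinguish pots with no roots in the solution, separate roots and a continuous wet bundle, then measure spares of each type, early and after establishment. In your methods, give how common and how wet each type was, with the time since transplanting.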